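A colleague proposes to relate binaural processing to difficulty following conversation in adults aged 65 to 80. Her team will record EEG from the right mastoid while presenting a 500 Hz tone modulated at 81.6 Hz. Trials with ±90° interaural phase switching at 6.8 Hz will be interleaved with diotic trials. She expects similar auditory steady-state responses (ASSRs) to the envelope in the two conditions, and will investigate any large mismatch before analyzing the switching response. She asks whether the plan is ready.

The thing to establish in reviewing this check is whether good recordings should agree. Identical envelopes do not guarantee it. When a tone like hers is modulated at 40.8 Hz, switching at 6.8 Hz yields a larger average ASSR than diotic presentation does, and insisting on agreement can cost good data.

Her modulation rate, though, is 81.6 Hz. At that rate, with her carrier, phase shift, electrode and age group, switching produces no detectable group difference. Her expectation is reasonable, and a large mismatch is worth investigating. She can carry out the check in the ordinary way.

1. Apply the same artifact criteria to both conditions, and record the fraction of epochs rejected from each.
2. Average similar numbers of epochs per condition, using a length that holds whole cycles of both rates. Five seconds holds 34 switches and 408 modulation cycles.
3. Take the spectrum of each average and read the amplitude at 81.6 Hz. Estimate noise from nearby bins that are not harmonics of the switch rate.
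4. Confirm that each ASSR is well above that noise, since agreement between two absent responses tells her little.
5. Flag participants whose conditions differ by much more than their own measurement variability, using a limit fixed in advance. Comparing odd and even epochs within a condition gives a guide to that variability.
6. For flagged sessions, compare noise and rejection rates between conditions, inspect the raw traces, and consult the log for loose electrodes, slipped earphones or restlessness. Repeat or exclude a recording when this reveals a fault.
7. Apply the usual noise limits to unflagged sessions as well, because a fault can affect both conditions equally. Then analyze the 6.8 Hz response.

I recommend that she keep the stimulus and the matching check as proposed, and begin recruiting.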